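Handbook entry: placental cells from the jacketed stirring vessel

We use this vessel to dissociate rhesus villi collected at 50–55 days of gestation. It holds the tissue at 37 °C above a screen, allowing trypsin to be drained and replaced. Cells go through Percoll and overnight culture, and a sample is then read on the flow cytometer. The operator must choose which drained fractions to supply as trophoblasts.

1. Plan for eight fills. The best trophoblasts can be released late, so ending at three may leave most of them on the screen.
2. Start with two unstirred 10-minute fills, at 0.1% and then 0.2% trypsin, followed by 30 stirred minutes at 0.2%. Hold these apart, because they tend to contain debris and poorly attaching cells.
3. Repeat the stirred fill five times, draining each into serum to a final 10% to halt digestion. These fractions are the expected stock.
4. Filter, separate on 30%/65% Percoll for 20 minutes, and plate washed interface cells on collagen. Expect little stroma afterward, possibly because separation and attachment both remove it.
5. At 24 hours, detach, fix and permeabilize a sample, then stain for cytokeratin 7 and vimentin. Require at least 90% of single cells to carry cytokeratin 7 without vimentin. A cytokeratin-only gate would admit the double-positive cells common in early fractions.
6. On first use, compare every drain for purity, yield, attachment and thaw recovery. The cutoff is poorly established, and stirring may shift it.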